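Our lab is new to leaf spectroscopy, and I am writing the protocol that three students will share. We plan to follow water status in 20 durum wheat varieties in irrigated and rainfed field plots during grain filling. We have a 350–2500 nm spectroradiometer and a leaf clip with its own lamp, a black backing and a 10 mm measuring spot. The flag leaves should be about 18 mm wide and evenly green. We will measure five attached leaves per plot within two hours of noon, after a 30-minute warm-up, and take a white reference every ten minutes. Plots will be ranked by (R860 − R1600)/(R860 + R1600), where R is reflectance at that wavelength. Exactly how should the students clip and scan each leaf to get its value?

Will the instrument see only leaf? Exposed black backing would darken the spectrum and could distort the index, but a centered 10 mm spot on an 18 mm blade leaves (18 − 10)/2 = 4 mm on each side. One flat leaf is enough, with no mask or tiling.

Should the students avoid the midrib? Half a blade is only 18/2 = 9 mm wide, so they cannot do so without overrunning the edge. Including it consistently is better.

Could light passing through the leaf, or light from outside, imitate a water difference? The black backing absorbs nearly all transmitted light, and the closed clip excludes sunlight. The two wavelengths fall on different detectors, but your warm-up and frequent references address drift between them. Lamp heating should matter little over a few seconds.

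What if rainfed leaves roll? They can usually be eased flat, and they should be, because skipping them would hide the stress you want to detect.

Could varieties differ in the index without differing in stress? Yes, because it responds to water per unit area and leaf structure, so a thick leaf can look wetter. No clipping method removes that, and each variety's irrigated plots provide the natural comparison.

What would I write in the protocol, then? After warm-up, optimize the instrument and take the dark current and white reference with the clean standard in the clip. Repeat the reference every ten minutes and after any reoptimization. Choose a dry, intact main-stem flag leaf and leave it attached, without wiping off its wax.

Clip it halfway between base and tip as a single flat layer, with the upper surface facing the lamp, the midrib centered and the black backing behind. Check that the blade covers the whole opening, close the clip fully, let the display refresh, save one spectrum averaging about ten scans and release it promptly. Calculate the index for each leaf and average the five values for the plot.

How sure am I? I am confident that this ordinary procedure will give repeatable values across all three students, with lower values expected where drought has reduced leaf water.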